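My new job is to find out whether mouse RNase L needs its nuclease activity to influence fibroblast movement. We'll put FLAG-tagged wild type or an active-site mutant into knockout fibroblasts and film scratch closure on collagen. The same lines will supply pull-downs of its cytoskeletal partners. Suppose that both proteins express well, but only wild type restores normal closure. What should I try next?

I would have just one damaged version of a protein that does more than one thing. Activities built on a common framework are hard to remove separately. I remember that a yeast replication-initiator mutant, supposedly defective only in ATP hydrolysis, also grips DNA poorly in demanding assays, making hydrolysis look more important than it is.

My substitution could be disturbing a cytoskeletal contact, in which case I'd wrongly go hunting for an RNA target. In human prostate cancer cells, nuclease-dead R667A can fail to restrain migration although another inactive variant, Y312A, restrains it normally. Altered binding is only a proposed explanation, and I can't assume that mouse fibroblasts behave alike.

The next step is to inactivate the enzyme from another domain, since a second active-site change might repeat the first one's side effect. I'll align the proteins and mutate the mouse counterpart of Y312, which contacts the activator 2-5A. I'll also build a nuclease-free fragment with the interaction domain intact. At matched expression, I'll score closure and ribosomal RNA cleavage after 2-5A transfection. Rescue without cleavage would argue that catalysis is dispensable, especially from the fragment, which has no catalytic site left. Universal failure would favour a requirement without proving it.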